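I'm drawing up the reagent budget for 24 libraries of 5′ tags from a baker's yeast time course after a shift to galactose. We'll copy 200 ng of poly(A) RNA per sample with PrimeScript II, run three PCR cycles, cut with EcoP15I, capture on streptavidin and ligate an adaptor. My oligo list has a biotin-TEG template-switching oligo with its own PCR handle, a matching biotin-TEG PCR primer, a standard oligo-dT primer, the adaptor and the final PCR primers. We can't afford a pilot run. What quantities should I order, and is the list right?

Change one item: order the oligo-dT primer with 5′ biotin-TEG too. Leaving it plain looks like a sensible saving, since you only want to capture 5′ ends. However, you should expect a plain primer to give byproducts containing its own sequence, and the modification suppresses them. This comes from bench experience, so I can't give you a figure for the reads you will save.

Each 10 µl reverse transcription takes 1.2 µM of each modified oligo, which is 12 pmol, or 288 pmol of each for the series. The first PCR takes 0.3 µM each of the same modified oligo-dT primer and the biotin-TEG primer matching the switching oligo. If you run it in 50 µl, that is 360 pmol of each in total. Allow 240 units of EcoP15I and 2.4 nmol of adaptor, plus a margin for pipetting.

The beads can now hold poly(A)-end fragments as well, so select 5′ ends by amplifying from the ligated adaptor and the switching oligo's handle. Put three biotin-TEG oligos on the order, including at least 1 nmol of the oligo-dT primer.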